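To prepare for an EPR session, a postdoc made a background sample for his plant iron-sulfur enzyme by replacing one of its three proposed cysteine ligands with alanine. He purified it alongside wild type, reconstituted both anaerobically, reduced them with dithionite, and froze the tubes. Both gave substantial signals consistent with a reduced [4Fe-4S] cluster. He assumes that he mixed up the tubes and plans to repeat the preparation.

The labels may be correct. Two remaining cysteines can sometimes support a cluster when iron and sulfide are plentiful and oxygen is absent. Such a protein may even retain over half its activity, which makes it an unreliable blank. Repeating the same preparation would leave that problem untouched.

He should split each fresh preparation, keeping air exposure equal, and reconstitute and desalt only one half. After identical reduction, he should record nonsaturating spectra, divide each double integral by protein concentration, and express it relative to the corresponding wild type. A weak site should show its larger deficit in the untreated half. Because EPR misses clusters in silent oxidation states, A410/A280 and iron and sulfide measurements should accompany it.

For the background, he should try the triple substitution, reconstituted like the rest. The other singles and all three doubles will show whether cluster content and activity decline progressively, provided the proteins remain folded. This behavior has few documented examples, and many enzymes tolerate no substitution, so he needs that direct check.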